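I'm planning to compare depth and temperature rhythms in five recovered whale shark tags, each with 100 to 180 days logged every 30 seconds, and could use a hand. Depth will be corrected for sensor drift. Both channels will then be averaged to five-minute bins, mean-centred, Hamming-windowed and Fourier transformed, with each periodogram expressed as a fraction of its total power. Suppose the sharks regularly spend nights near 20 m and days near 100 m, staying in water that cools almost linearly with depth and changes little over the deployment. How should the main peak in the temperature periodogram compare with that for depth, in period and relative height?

When temperature falls linearly with depth, the mean-centred temperature record is simply the depth record multiplied by a negative constant. Averaging, windowing and Fourier transformation preserve that relationship. Power is multiplied by the square of the constant, which cancels when each periodogram is divided by its total.

If the comparison nevertheless came out wrong, the step to suspect would be the temperature measurement itself, since correcting depth drift says nothing about thermal lag. A slow sensor smooths rapid dives, but it would need a time constant of nearly four hours to halve the power at 24 hours. Tag sensors typically respond in seconds to minutes, and even a ten-minute constant would remove only about 0.2% of daily power. Smoothing of short dives could raise the daily peak's share slightly, although five-minute binning already removes the fastest movements from both channels.

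The other place to look would be the normalisation. Seasonal warming or travel between water masses could add temperature variance unrelated to depth, shrinking the daily peak's share. Halving that share would require added variance equal to all the variance caused by vertical movement. With an 80 m daily shift through a stable, almost linear gradient, that is unlikely. The same conditions exclude any substantial distortion from a mixed layer or sharp thermocline.

Both periodograms should therefore have their main peak at 24 hours, or one cycle per day, with nearly the same relative height for each shark. Any harmonics from abrupt dawn and dusk transitions, such as one at eight hours, should also match. Temperature will be opposite in phase to depth, with warm nights and cool days, but a periodogram does not show phase. The agreement would reflect the same vertical movement recorded twice, so it would not be independent evidence of a thermal rhythm or thermoregulation.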